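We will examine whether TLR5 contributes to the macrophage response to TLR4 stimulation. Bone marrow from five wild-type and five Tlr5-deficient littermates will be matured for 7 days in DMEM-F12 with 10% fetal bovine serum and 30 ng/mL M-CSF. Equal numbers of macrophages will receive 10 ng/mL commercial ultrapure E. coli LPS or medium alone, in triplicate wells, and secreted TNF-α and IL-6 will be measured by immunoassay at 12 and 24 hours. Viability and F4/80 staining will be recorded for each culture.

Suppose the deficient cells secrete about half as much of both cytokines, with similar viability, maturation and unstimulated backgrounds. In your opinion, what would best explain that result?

Because TLR5 is the flagellin receptor, the first alternative to consider is that the LPS contains flagellin, giving wild-type cells a second stimulus. That contaminant would have to account for half of their cytokine output. Even 1% contamination by mass, which is generous for an ultrapure preparation, would supply only 0.1 ng/mL. Mouse bone marrow macrophages respond weakly to extracellular flagellin even at much higher concentrations, whereas 10 ng/mL LPS is a strong stimulus. Contamination is therefore an unlikely explanation. Lipoprotein traces would act through TLR2, which both genotypes retain.

A second possibility is that the deficient cells are generally less responsive, through altered development, the donors' gut flora or variants linked to the targeted allele. Littermates share most of their genetic background and early microbial exposure, and seven days in M-CSF should weaken much of the conditioning acquired in the animal. Equal cell numbers with similar viability, F4/80 staining and backgrounds also argue against a culture defect large enough to halve both cytokines. Linked variants survive a littermate comparison, but nothing here specifically points to one.

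The weak flagellin response of these cells does suggest that they carry little TLR5. However, a poor response to its own ligand does not exclude an accessory role in another receptor's signalling, so this limits claims about mechanism more than it undermines the comparison.

The best explanation is that TLR5 really does contribute to the TLR4 response, independently of flagellin, and is needed for full TNF-α and IL-6 production at this dose. The parallel reduction suggests a shared upstream step, plausibly assembly of the receptor complex or MyD88-dependent signalling. Secreted cytokines alone cannot establish that step or a physical interaction between the receptors, which would require early signalling and association measurements.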